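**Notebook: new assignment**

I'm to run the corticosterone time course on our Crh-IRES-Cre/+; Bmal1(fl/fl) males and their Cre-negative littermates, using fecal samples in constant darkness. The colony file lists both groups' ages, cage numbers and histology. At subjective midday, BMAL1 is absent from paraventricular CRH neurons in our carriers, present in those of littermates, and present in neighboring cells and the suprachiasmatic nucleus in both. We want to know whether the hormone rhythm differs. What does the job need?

Each profile will come from hormone metabolites passed in one mouse's droppings, and it tests Bmal1's role only if that mouse's neurons have lost the protein. I remember that one copy of this driver can leave BMAL1 in paraventricular CRH neurons of floxed males, with two needed to remove it. Results differ between labs, which is why each colony should be stained.

Our file already supplies that check. The protein is gone in our own one-copy males, with time-matched littermates and surrounding cells showing that the stain works. Breeding homozygotes would only add possible knock-in side effects and another control group.

I'll confirm genotypes, then give the mice at least a week in their collection cages under a light cycle. After 24 hours in darkness, I'll collect every four hours for three days. I'll extract daily amplitude and peak time mouse by mouse, so that scattered peaks don't masquerade as a flat rhythm. Any difference could involve CRH cells outside the paraventricular nucleus, and I'll say so.

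I'm going ahead with the heterozygotes and their littermates.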